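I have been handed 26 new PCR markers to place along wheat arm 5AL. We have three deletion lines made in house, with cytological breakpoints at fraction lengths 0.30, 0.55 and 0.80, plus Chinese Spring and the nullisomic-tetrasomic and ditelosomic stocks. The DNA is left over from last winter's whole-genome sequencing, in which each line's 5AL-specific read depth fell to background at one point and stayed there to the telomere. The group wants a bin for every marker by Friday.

Can I take a band to mean that the marker lies proximal to the break? That reading fails when part of the supposedly lost segment survives somewhere in the genome. Cytology measures the shortened chromosome, while PCR finds its template wherever it sits. The stock 1AL6 is the case I remember: it nominally breaks at 0.56 but retains some markers from beyond 0.61, so 1AL has to be binned with 1AL1 and 1AL3.

Here, though, the sequencing already answers the question. Reads come from the whole genome, so a surviving piece of distal 5AL would show up as an island of coverage, even if it had moved to another chromosome. There are no such islands, and I am using the very DNA that was sequenced. The ordinary rule applies, and I need no extra stocks.

1. I will confirm the arm first. Each marker should amplify in Chinese Spring and fail in the stocks lacking 5A or its long arm.
2. I will run each confirmed marker on all three deletions, with a water blank and an internal amplification control so that a failed reaction is not scored as a loss.
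3. I will enter the scores in breakpoint order. A marker missing from the 0.80 line should also be missing from the other two, and one missing from the 0.55 line should be missing from the 0.30 line. Any stray score gets repeated.
4. I will assign the bins. Presence in all three means the centromere to 0.30. Presence in only the 0.55 and 0.80 lines means 0.30–0.55. Presence in only the 0.80 line means 0.55–0.80, and absence from all three means 0.80–1.00.
5. I will compare the bins with any available linkage positions or syntenic gene order, expecting broad agreement.

Then the table can go to the group as it stands.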